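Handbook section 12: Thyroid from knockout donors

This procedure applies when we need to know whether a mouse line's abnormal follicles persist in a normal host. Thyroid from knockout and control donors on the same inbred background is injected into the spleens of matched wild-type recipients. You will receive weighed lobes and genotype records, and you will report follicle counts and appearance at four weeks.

Use the largest pieces you can inject safely.

1. Trim both genotypes to about 0.7 mm. Larger pieces risk bleeding, while 0.2 mm mince tends to disappear, probably from cutting injury.
2. Do not cut smaller to improve oxygenation, because blood supply returns in about two days.
3. Inject through a 20G needle. The pieces are soft enough to pass its roughly 0.6 mm bore.
4. Before the main experiment, check follicle survival across several sizes at equal mass, because the evidence is limited and other laboratories' outcomes are mixed.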